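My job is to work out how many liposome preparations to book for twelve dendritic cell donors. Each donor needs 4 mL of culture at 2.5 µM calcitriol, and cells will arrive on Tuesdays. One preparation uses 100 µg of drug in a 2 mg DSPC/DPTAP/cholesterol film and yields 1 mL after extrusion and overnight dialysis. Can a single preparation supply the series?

The demand is 10 nmol per donor, so 120 nmol altogether, and 240 nmol goes into the flask. But that is budgeting from what enters a process when I can only spend what leaves it. Even a greasy molecule needs a host that will accommodate it, or purification will carry it off.

My host is DSPC with cholesterol, which holds on to about 2% of calcitriol. Its orderly saturated chains probably squeeze the drug out. That leaves about 5 nmol per preparation, so I would use up the whole supply halfway through the first donor. Booking two dozen preparations wouldn't rescue things either, because a 5 µM stock would have to make up half of each culture.

The recipe has to change before I fill in the calendar. Going anionic gains nothing, but replacing DSPC with DOPC gives about 60%, or 145 nmol per preparation, and about 70 µL per donor. One batch might just cover it, so I'll book two to allow for assays. Since size and zeta potential won't reveal the difference, I'll also book reversed-phase chromatography for drug and lipid, before extrusion and after dialysis. Retention in storage is unknown, so I'll reassay on the Monday before each delivery and dose from that figure.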